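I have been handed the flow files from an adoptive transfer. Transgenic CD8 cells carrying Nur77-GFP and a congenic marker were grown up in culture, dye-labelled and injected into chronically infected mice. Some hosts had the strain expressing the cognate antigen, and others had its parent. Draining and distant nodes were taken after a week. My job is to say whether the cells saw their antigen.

My instinct is to compare GFP, but a week after transfer, expanded cells can glow equally in both infections even when antigen has driven far more division. That is only documented narrowly, so I'll check whether GFP separates these groups.

The dye keeps a history, so it gets to decide. I'll gate on the congenic marker, find the percentage of donors with no dye left, and subtract the parental group's mean, node by node. A reproducible excess means antigen-dependent stimulation. Distant nodes can't be my baseline, since they may hold just as high a share of divided cells.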